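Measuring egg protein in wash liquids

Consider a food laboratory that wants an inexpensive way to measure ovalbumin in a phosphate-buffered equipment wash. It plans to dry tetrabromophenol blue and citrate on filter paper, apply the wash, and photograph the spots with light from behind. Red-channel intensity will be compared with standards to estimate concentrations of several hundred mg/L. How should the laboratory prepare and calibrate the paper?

The first choice is the pH of the dried buffer. Copying the conventional pH 3 recipe may sacrifice much of the signal. With bovine albumin in saline, pH 4 makes this dye's calibration two to three times steeper, and bromocresol green gains similarly at pH 5 over pH 4. That gain has not been established for ovalbumin. Buffered samples also need different conditions: artificial urine reads falsely high on paper made with 250 mM citrate at pH 4. The laboratory should therefore choose its recipe using its own protein and wash.

Begin by preparing two sets of paper, one with 250 mM citrate at pH 3 and one with the same strength at pH 4. Deposit 5–10 mM dye separately from the buffer, keeping the amounts equal between sets, and let the paper dry.

Next, make ovalbumin standards at 0, 300 and 750 mg/L in both saline and unused wash. Spot each in triplicate on both papers, giving 36 spots. Photograph them backlit in one session, with the same exposure and waiting time.

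Plot mean red intensity against concentration for each combination of paper and liquid. Compare the slopes and the blanks, and see whether the middle standard lies on the line joining the other two.

If the wash reads higher in apparent protein than saline does, strengthen the buffer or lower the pH, and retest. At pH 4, try 500 mM citrate but no more, because stronger buffer harms linearity. Excess citrate also flattens the response, so repeat the pH comparison at the new strength. Check the candidate recipe with spiked wash as well, since a restored slope can still leave sizeable errors.

Adopt pH 4 if it is steeper, remains linear, and gives matching blanks and slopes in the two liquids. Otherwise, retain pH 3 and calibrate with standards made in the wash.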